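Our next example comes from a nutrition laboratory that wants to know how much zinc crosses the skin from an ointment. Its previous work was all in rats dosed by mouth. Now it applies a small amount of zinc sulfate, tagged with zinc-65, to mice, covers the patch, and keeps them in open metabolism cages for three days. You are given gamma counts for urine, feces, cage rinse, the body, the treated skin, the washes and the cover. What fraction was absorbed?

The standard approach is to add what is in the animal to what it excreted, and its weakness is that anything leaving by an uncollected route is scored as never absorbed. With carbon-14, that route can be the breath. Mice may oxidize even a ring-labelled, nonvolatile compound to carbon dioxide although rats scarcely do, and feeding it to mice won't tell you how much they lose after a low skin dose. With a carbon label, this change of species and route would call for sealed chambers and sodium hydroxide traps.

But look at which atom we are counting. It is zinc, and a mouse has no way to turn zinc into a gas. The carbon dioxide these animals breathe out carries none of our tracer, so open cages are fine.

Go ahead, then. Correct all counts for decay to a common date. Add urine, feces, rinse and the body without the treated patch, and divide by the activity applied. Report the washed patch separately as potentially absorbable, and include it with the washes and cover when you check total recovery.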